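To test what a cell wall polymer does for *Staphylococcus aureus* in human serum, researchers try to block its accumulation. Targocil seems suitable, since it inhibits the polymer's export and halts growth in broth. Yet in serum the polymer can still rise at much larger doses, for reasons that remain unknown. The general point is that vulnerability in a convenient setting may not persist in the real one.

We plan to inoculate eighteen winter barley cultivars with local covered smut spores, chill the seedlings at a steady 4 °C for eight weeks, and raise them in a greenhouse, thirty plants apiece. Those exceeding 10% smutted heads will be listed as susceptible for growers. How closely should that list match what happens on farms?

Barley takes the bacterium's place, smut the drug's, and indoor rearing the broth's. Suspect, then, that the list will be too long. Wheat treated this way can fail against common bunt despite resisting it outdoors, probably because of the sustained chill. Neither case establishes what barley will do, since smut may respond differently to temperature.

Do not assume that 10% means the same indoors and out. Sow all eighteen in autumn field plots, with the same spore batch, a susceptible check and at least two randomized blocks, for two seasons. Setting each cultivar's two verdicts side by side should reveal any bias. List only those that repeatedly fail outdoors, and leave greenhouse-only failures unconfirmed.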